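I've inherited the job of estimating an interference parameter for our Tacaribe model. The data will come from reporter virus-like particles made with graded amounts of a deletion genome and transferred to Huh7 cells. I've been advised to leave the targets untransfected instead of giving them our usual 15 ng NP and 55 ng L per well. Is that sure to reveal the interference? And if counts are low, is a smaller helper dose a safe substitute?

To the first question, yes, provided I have enough signal. Inhibitory Tacaribe deletion genomes lower the reading in untransfected Huh7 targets. Our usual helper dose removes most of that difference although the supernatant has less minigenome, so fitting those wells would push my parameter toward zero. Relief of competition might explain it, or a signal ceiling might. I won't build either into the model.

I'll give producers 25 ng NP and 100 ng L per well of a 12-well plate, transfer at 72 hours into 96-well plates, and read 72 hours after that. Every supernatant will go onto both kinds of target.

Since the untransfected wells will be markedly dimmer, I need to establish their working range. I'll apply deletion-free supernatant undiluted and at 1:3, 1:10 and 1:30. After uptake I'll wash and read spare wells straight away for carried-over nanoluciferase. Producers without L will supply my background supernatant. The endpoint has to sit clearly above both and step down with dilution.

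The smaller helper dose is only something to try, because I don't know that it escapes masking. If I need it, I'll scale the producer amounts by area, giving about 2 ng NP and 9 ng L, and titrate to the minimum that reads clearly. I'd believe a lack of inhibition there only if dilution and an established inhibitory genome each reduced the signal.

For the fit, I'll subtract background and divide by the deletion-free value at each input. That ratio can't tell poorer delivery from continuing interference in the recipients, so it supports one combined parameter rather than two.

I'll run the dilution check first and, if it passes, fit that single parameter to the untransfected wells.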